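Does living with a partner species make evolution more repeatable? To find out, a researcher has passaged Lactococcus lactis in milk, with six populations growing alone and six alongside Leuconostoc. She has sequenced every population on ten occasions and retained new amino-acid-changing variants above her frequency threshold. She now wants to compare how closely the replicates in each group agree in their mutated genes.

The standard calculation pools all ten samples and divides shared genes by total distinct genes, but this Jaccard index confounds repeatability with turnover.

Suppose each population has n persistently mutated genes, m of them shared with a replicate. Each of T samples also adds r private genes through variants never detected again. The intersection remains m while the union grows, so

J = m/(2n − m + 2rT).

Groups with identical m and n will differ whenever r differs. Raising the frequency threshold only trims r, and deducting chance overlap does not cancel 2rT. Requiring a second detection removes that term.

Accordingly, identify mutations present on two or more occasions within a population, and afterwards assign them to genes. Compute the between-group difference in mean J from these sets and from the complete sets, testing each by shuffling population labels. Report both, drawing conclusions about lasting change from the former. Dilution is the likely cause if the gap collapses and the lower-scoring group has more transient-only genes. Since final-sample newcomers cannot qualify, repeat with the high-frequency ones restored.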